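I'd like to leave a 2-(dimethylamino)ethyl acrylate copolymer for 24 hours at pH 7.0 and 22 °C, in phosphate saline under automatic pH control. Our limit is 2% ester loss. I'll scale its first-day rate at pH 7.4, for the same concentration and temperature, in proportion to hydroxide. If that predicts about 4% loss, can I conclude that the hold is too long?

The usual worry is that the polymer will overwhelm the buffer, but your pH control takes care of that.

You are, though, applying a relationship from simple esters to a different class, and that misleads when the new class responds differently. These polymers do. From pH 7.4 to 5 they slow only about 6.5-fold in their fast initial phase and 22-fold later, against a calculated 250-fold. The calculation therefore exaggerates the protection gained by lowering pH, and can approve a hold that ought to fail.

Your supposed result, however, is already a failure. You have credited the lower pH with a full 2.5-fold slowdown and still reached twice your limit. Weaker protection could only move the loss up towards its pH 7.4 value. Your rate also covers the right period, the first day. The simple calculation is enough for this decision, so reject the 24-hour hold without further measurements.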